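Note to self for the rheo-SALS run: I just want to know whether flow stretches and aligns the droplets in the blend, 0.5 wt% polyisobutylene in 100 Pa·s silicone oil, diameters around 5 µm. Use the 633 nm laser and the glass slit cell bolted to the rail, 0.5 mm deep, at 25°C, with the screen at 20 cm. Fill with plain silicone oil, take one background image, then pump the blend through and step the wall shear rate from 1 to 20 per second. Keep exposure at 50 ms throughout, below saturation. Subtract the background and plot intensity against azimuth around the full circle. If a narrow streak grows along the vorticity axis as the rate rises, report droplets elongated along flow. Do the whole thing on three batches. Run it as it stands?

Your shear range is the first thing I'd test, since too little leaves the droplets round and too much breaks them into smaller, rounder ones. Assuming a typical interfacial tension of 3 mN/m, a 2.5 µm radius in 100 Pa·s oil gives wall capillary numbers of about 0.08 to 1.7. That runs from slight deformation to strong stretching. Breakup is possible near the top, depending on the viscosity ratio, but you step upward through the useful range first, and threads would still scatter perpendicular to their length. The slowly sheared droplets at the midplane will add a round pattern without erasing that signal.

Next, more droplets or more depth would give you more light but also more multiple scattering. At 0.5 wt% over 0.5 mm, some rescattering is plausible and could broaden the streak. That would matter for extracting aspect ratios, but it should not create a narrow feature that grows with rate. The screen distance also suits you, since 633 nm light and 5 µm droplets give a central lobe roughly 3 cm in radius at 20 cm.

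Could the cell itself fool you? Slit edges or scratches along the flow can throw a streak along the vorticity axis. But the cell is bolted down, exposure is fixed and unsaturated, and the background contains the same oil. The blend will dim that stray light, so subtraction may be imperfect, but a fixed residue would not sharpen and grow as you raise the rate. Plotting the full circle will also expose lopsided flare, and three batches will show whether the trend repeats.

Finally, the interpretation has the right orientation. Looking through the slit depth, you see the flow and vorticity plane, and objects long along flow scatter widely along vorticity. I'm confident this answers your qualitative question, so run it as it stands.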